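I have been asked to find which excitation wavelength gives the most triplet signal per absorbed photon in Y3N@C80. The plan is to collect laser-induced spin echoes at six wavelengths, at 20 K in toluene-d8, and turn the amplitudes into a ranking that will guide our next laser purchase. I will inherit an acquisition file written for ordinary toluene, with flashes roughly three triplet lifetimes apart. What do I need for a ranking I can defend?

First I must measure the triplet lifetime in the toluene-d8 tube itself, because my ranking assumes that every flash meets a recovered sample. This fullerene has no hydrogens, yet its triplet appears to survive about a third longer in the deuterated glass. With the inherited timing, that would leave around 10% of the triplets alive at the next flash instead of 5%. Those survivors distort the amplitude, and I can't count on the error cancelling between wavelengths that excite different fractions of the sample.

So I'll record the echo against delay after the flash, out to about five expected lifetimes. Spin–lattice relaxation is much quicker than triplet decay here, which lets me fit the two separately and take the slow component as τ. I'll halve the laser rate and repeat until both τ and the signal per shot stop changing.

Then I'll set the flash interval to at least 5τ, holding carry-over under 1%, and collect all six wavelengths at that setting.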